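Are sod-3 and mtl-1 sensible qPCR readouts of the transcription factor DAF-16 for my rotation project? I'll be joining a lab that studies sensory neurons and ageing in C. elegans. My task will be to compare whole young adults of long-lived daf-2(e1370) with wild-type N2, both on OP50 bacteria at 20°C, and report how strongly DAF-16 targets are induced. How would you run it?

Yes, use them. These genes mislead in the sensory mutant daf-10(m79), where whole young adults at 20°C show no rise despite needing DAF-16 for most of their additional lifespan. Your strain is a daf-2 insulin receptor mutant, in which both genes are well-established, DAF-16-dependent reporters. The ordinary comparison suits your purpose.

1. Synchronize both strains by timed egg laying, and keep them well fed on the same batch of OP50 at 20°C. Grow at least three independent populations of each.

2. Harvest at the young adult stage. Judge this by anatomy, because daf-2 animals develop more slowly. Wash away the bacteria and freeze the worms promptly.

3. Extract total RNA, treat it with DNase, and reverse-transcribe the same amount from every sample.

4. Amplify sod-3, mtl-1 and several reference genes, such as cdc-42, pmp-3 and Y45F10D.4. Use primers with efficiencies near 100%, and include the usual no-template and no-reverse-transcriptase wells. Put both strains on the same plate for each gene.

5. Average the technical replicates. For each population, subtract the mean cycle threshold (Ct) of the reference genes from the target's Ct to obtain ΔCt.

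6. Subtract the mean N2 ΔCt from the mean daf-2 ΔCt to obtain ΔΔCt. The fold change is 2^(−ΔΔCt), so a negative ΔΔCt means induction. Expect both genes to be higher in daf-2.

7. Compare the strains statistically using ΔCt values, counting each independently grown population as one observation. Calculate a confidence interval on that scale, then convert its limits to fold changes.

Plot the two genes separately with the individual replicates visible, and report their fold changes as your measure of DAF-16 target induction.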